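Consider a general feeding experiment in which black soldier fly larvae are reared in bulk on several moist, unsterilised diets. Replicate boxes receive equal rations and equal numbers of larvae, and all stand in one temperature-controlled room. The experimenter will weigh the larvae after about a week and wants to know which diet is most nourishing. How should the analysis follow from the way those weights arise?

Final weight is starting weight plus each day's gain. That gain depends on the food and on the conditions around the larva, including temperature. A weight difference therefore isolates nutrition only if those conditions were comparable along the way.

For any box on any day:

substrate temperature = room temperature + the box's own warming.

Sharing a room equalises only the first term. The second probably comes from microbial and larval metabolism, although that explanation is untested. Whatever its source, it varies with diet. Spent grain and rapeseed cake heat early, and chicken feed late. With roughly 10,000 larvae per box at about 27 °C, cores can differ by over 20 °C around day three and be similar by day seven. Weight carries the whole week's history, while a harvest temperature describes only its end. The procedure follows from this.

1. Run three boxes per diet, including chicken feed, at your own scale, since the pattern is not established for other depths, densities or batch sizes.

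2. Measure core, edge and room temperatures daily from day zero. Weigh a larval sample and note where larvae gather, because they may not experience the core.

3. Plot temperature alongside weight, and compare temperature gaps between diets with those between replicates.

4. Where the gaps are larger, keep both heat and nutrition as candidate causes. Fibre could trap heat and resist digestion, making hot boxes yield small larvae without heat being responsible.

5. To investigate further, try each diet cooled and uncooled at fixed ration, moisture and density. Verify that cooled curves match, and count survivors. A gain beyond replicate scatter implicates overheating, while persistently poor growth means heat is not the whole explanation. This test is unproven and may also shift pH and microbial breakdown.

Compare diets as usual where their temperatures agree. Elsewhere, report growth as the effect of feed and resulting conditions combined, without ranking nutritional value.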